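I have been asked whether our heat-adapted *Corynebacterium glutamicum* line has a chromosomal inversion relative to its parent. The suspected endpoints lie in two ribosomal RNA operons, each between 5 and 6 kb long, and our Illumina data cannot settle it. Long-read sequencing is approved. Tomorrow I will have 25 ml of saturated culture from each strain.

I need molecules crossing whole operons into both flanks. Mechanical lysis risks 2–8 kb pieces, and plain detergent probably won't open these cells. Zymolyase could, despite the missing yeast glucan, perhaps through the protease accompanying its glucanase.

Each pellet gets 2 ml of buffer (2% each SDS, Triton X-100 and Tween-80; 5 mM DTT; 250 mM NaCl; 2 mM EDTA; 1 mg/ml RNase A) with 30 units of Zymolyase 100T. I'll follow 30 minutes at 50°C with 3 hours at 37°C, gentle phenol-chloroform extraction and precipitation. Support is limited, so I'll verify about 20 kb before submitting.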